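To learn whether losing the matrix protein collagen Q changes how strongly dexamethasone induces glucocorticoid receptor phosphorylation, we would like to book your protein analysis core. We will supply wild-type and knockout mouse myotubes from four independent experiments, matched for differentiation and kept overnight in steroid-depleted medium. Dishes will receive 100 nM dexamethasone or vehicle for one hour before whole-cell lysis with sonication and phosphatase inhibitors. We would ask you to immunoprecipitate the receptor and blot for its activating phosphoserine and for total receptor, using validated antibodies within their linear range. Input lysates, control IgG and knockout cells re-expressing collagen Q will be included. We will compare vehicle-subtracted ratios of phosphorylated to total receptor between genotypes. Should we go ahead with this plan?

Dexamethasone sends the receptor into the nucleus, so could the phosphorylated pool be discarded with the debris? A gentle cytosolic extraction would risk that, especially if the genotypes differed in nuclear retention. Here, whole-cell lysis with sonication breaks nuclei and shears chromatin, releasing bound receptor, while the inhibitors preserve its phosphate. I see no reason for a selective loss.

What if the beads capture different amounts from each genotype? Losing collagen Q could alter receptor abundance, but both signals come from the same precipitate. Halving recovery halves numerator and denominator, leaving the ratio unchanged within the linear range. Capture would have to favor one phosphorylation state to distort it, and the input lysates offer a comparison that never touched the beads. They would also show any substantial receptor degradation during the hour of treatment.

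Could something else in the precipitate contribute signal? Antibody heavy chain runs near 50 kDa, well below the receptor at roughly 90 to 95 kDa. Hsp90 accompanies the receptor and runs close to it, but validated antibodies should not detect it, and control IgG reveals material that sticks nonspecifically. Neither worries me.

Finally, does the subtraction answer the question being asked? If knockout cells start with more phosphorylation, a fold change could shrink merely because its denominator is larger. Subtracting vehicle instead gives the added phosphorylation per unit of receptor, which is a sensible measure of induction. Overnight steroid depletion lowers that baseline, and 100 nM is well above the receptor's low nanomolar dissociation constant, so both genotypes should approach full occupancy. With differentiation matched, re-expression tests whether any difference belongs to collagen Q or to a quirk of the cell line, and four independent experiments show how reproducible it is.

I am fairly confident that this design will measure what you intend, since each concern is already covered by the method or its controls. Go ahead and book the core as planned.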